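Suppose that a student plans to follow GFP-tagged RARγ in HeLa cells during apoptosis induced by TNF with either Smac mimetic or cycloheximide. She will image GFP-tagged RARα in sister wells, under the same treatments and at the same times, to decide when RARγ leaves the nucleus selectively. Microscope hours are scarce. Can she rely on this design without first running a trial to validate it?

Yes. Selectivity relative to RARα means that RARγ moves while RARα stays, and her experiment observes that directly for each treatment. What she could not safely do is borrow the answer from another setting. RARγ leaves without its paralog in some death settings and with it in others, and pictures of RARγ alone look alike in both.

She should include vehicle wells to establish where each receptor rests. Workable doses are 30 ng/ml TNF, 10 nM Smac mimetic and 10 µg/ml cycloheximide. Two hours suits Smac mimetic, while cycloheximide calls for several time points before the cells rupture, with matching times across treatments.

If both receptors move, she should add an inert nuclear reporter. Its escape would suggest general leakage or failed transport, and its retention would suggest shared regulation. If neither receptor moves, she should confirm that the treatment worked and image later.

She can therefore go straight to the experiment, and report selective release in HeLa cells for each treatment that moves RARγ and leaves RARα nuclear.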